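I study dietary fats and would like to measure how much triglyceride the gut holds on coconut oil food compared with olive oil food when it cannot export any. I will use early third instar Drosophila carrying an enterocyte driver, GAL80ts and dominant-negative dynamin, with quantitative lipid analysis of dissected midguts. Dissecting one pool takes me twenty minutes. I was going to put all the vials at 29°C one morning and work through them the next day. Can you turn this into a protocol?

The biggest change is to induce for hours, with 6 hours as your default. Dynamin inhibition raises droplet content within 3 hours and gives heavy loading by 6, but droplets are strongly reduced by 24. Export seems to fail first, and uptake may follow, although that explanation has not been tested. Next-day triglyceride could be unchanged or even low on either food.

1. Find the window on each diet. The known timings come from qualitative imaging of second instars, so your older larvae and added oils may behave differently. Stain with Nile red at 0, 3, 6, 9, 12 and 24 hours after shifting, including driver-only controls.
2. Select the earliest time at which loading resembles lipophorin knockdown. If you cannot run the pilot, stay with 6 hours.
3. Raise the experimental larvae at 18°C until almost early third instar, then transfer them to their own diet prewarmed to 29°C.
4. Start pools twenty minutes apart, alternating diets and genotypes, so that each has had its intended induction when dissected. Shift controls in exactly the same way.
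5. Measure total triglyceride in spare guts and scale your internal standard to it. Expect more than in controls, but do not estimate the fold increase from pictures.
6. Normalise the final values to polar lipid, and compare each blocked group with its control on the same food.
7. Stain siblings at harvest. If you have antibodies, look for lipid transfer particle accumulating at enterocyte boundaries with lipophorin distribution unchanged. If droplets are scarce, sample earlier before extending induction or deciding that it failed.

You could also deplete lipophorin, lipid transfer particle or microsomal triglyceride transfer protein. These give lasting retention and need no short window. Because they act for much longer, compare the proportions of lipid species as well as the totals against your dynamin samples.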